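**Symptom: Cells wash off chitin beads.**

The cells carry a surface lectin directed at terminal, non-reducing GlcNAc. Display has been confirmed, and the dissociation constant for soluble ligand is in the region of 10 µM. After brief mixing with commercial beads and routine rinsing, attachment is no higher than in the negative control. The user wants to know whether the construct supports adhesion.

The standard preparation only washes the beads, which creates no new chain ends. Reachable ends may then be too sparse for the multiple bonds that secure a cell. Cut the chains by partial digestion with an endo- and exochitinase mix, then rinse away the competing sugars. Assay lectin-bearing and control cells on these beads alongside untreated ones. From a time course, select the shortest digestion that gives specific attachment to unbroken beads. This remedy rests on experience with a single lectin, so let the untreated comparison show whether it helps yours.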